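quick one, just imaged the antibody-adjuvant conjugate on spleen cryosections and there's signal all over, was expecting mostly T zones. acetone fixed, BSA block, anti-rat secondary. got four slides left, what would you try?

Assuming this is mouse spleen, my first bet is the anti-rat secondary picking up endogenous mouse immunoglobulin, which BSA won't prevent. Switch to a highly cross-adsorbed, mouse-adsorbed secondary at about 1 to 2 µg/ml. Block for 30 to 60 minutes with 5 to 10% serum from the secondary's host, and add 2 to 5% mouse serum to the secondary diluent. Avoid 2.4G2 Fc block, because it's a rat antibody and your secondary will detect it.

Spend one slide on controls, using a hydrophobic pen to separate sections if you have several: no antibodies, old secondary alone and new secondary alone. Signal with the old secondary alone implicates it. Signal without antibodies means autofluorescence, so move to far red, or endogenous peroxidase if you're using HRP, which needs quenching.

Once that's clean, use slide two to compare conjugate with unconjugated antibody at about 1 and 5 µg/ml. If only the conjugate stains everywhere, the adjuvant is probably making it sticky. Spin out aggregates and dilute further. If it's CpG, which can bind cells independently of the antibody, add about 0.1 mg/ml salmon sperm DNA or try 5 µM non-stimulatory phosphorothioate oligo 15 minutes before the conjugate. If you injected the conjugate, compare with uninjected spleen instead, as red pulp and marginal zone uptake may be real.

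Save the last two for the best condition, with directly labelled CD3 or B220 to define the zones. Add those after the secondary and a rat serum block.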